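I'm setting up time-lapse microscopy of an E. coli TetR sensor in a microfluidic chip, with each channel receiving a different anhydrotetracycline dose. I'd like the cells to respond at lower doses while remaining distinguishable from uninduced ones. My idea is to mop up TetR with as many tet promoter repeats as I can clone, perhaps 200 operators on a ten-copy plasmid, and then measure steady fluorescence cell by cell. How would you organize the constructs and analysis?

I would use a much shorter array made of bare operators. In E. coli these shift TetR circuits more than intact promoters carrying the same number of sites. That ranking is established up to 80 operators on pSB3K3 in TOP10, in LB at 37 °C, and it makes bare operators the sensible default for you.

Above all, don't maximize length. The half-maximal dose drops over the first few dozen repeats, but you cannot count on further gains. Meanwhile, added sites brighten uninduced cells and shrink fold induction, and a few hundred bare operators can flatten the curve. You would lose the contrast your images need.

1. Design the array from scratch, with differing 10–30 bp spacers, no sigma factor binding elements and a terminator at the downstream end. Just mutating your promoters may not strengthen them as decoys, because the difference could come from site arrangement as well as from transcription.
2. Clone 5, 10, 20 and 40 operators. Multiplying repeats by operators per repeat by copy number gives roughly 50–400 sites per cell.
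3. Load a strain with the insert-free backbone at every dose. The plasmid alone can alter growth and fluorescence, so this is your zero.
4. Subtract image background and fit mean steady fluorescence to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is dose, αk is leak, k is amplitude, K is the midpoint and n is steepness. Don't quote K when the curve barely rises.
5. Compare the distributions of induced and uninduced cells. TetR decoys generally increase cell-to-cell variation, so distinct means can hide overlapping populations.
6. Passage each strain for about as many generations as a chip run lasts, then confirm array size by restriction digest, as repeats are sometimes lost.

Use the shortest array that responds at your desired dose while keeping the two populations apart.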